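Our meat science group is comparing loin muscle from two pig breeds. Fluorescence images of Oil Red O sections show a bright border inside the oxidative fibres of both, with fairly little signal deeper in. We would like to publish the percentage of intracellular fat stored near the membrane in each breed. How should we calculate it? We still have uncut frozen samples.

Bright borders arise from real peripheral droplets, but Oil Red O may add signal from membrane lipids while its background hides droplets deeper in. Your images could therefore overstate the peripheral percentage in both breeds, however reproducible it is.

Measure it again with BODIPY 493/503. Put both breeds on each slide, fix the cryosections, label laminin and fibre type, and stain for 20 minutes in darkness. Image within about a day using 488 nm excitation, and record the emission window.

Start with at least 13 fibres per type per sample and keep thresholds uniform. The peripheral share is 100 × stained area in the band / stained area in the whole fibre. Calculate it for 2 µm and 5 µm bands. Also give each region's content, 100 × stained area / region area, since fibre size affects the share.

Support for this bias is thin and comes from human muscle. Check it by staining adjacent pig sections with each dye, and use electron microscopy to confirm any important difference in location.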